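A molecule supplied in great excess often stops behaving selectively. Consider the receptor P2Y1, whose stimulation is measured by its recruitment of the protein arrestin. When the receptor is abundant, spontaneously active copies recruit so much beforehand that a stimulating drug seems ineffective.

Similarly, fluorescent Cas9 can fail to reveal a messenger RNA if the protein is strongly expressed from one gene and its targeting guide weakly from another. Protein left without a guide probably supplies the obscuring background. In both cases, signal that needs no target hides signal that does.

Exercise.

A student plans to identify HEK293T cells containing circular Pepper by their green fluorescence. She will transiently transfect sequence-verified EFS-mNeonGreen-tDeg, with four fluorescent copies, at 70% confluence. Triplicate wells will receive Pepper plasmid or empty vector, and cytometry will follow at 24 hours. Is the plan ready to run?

Solution. The plan assumes that a sensor will be silent at whatever level its vector produces. Yet the more sensor there is, the more can escape the process that silences it. Undegraded reporter is the counterpart of the unstimulated receptor or unguided Cas9, so cells lacking Pepper would be scored as containing it. Supplying more RNA, as one can for Cas9, would leave those false positives untouched.

She should change promoter first. Although EFS is considered moderate, it lies above this reporter's expression window, apparently exceeding the cells' capacity for degradation. She would see two green populations about twofold apart. UbC gives nearly dark controls and around tenfold activation, while the weaker miniCMV gives around sixfold. She should compare those two with and without Pepper at 24 hours, then use the best ratio that retains a dark control and usable signal.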